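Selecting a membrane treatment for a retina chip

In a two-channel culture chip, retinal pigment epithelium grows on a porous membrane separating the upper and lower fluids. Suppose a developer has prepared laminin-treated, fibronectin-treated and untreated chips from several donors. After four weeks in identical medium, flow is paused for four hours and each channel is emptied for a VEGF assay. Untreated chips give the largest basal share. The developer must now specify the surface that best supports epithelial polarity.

Declaring the untreated membrane the winner could discard well-polarized cultures. Over four hours, cells on a coated support can show equal or mainly apical VEGF while their membrane proteins are correctly placed. Trapping in the coating and slow apical clearance are possible reasons, but neither is established. Evidence in chips is thin, so examine the cells in the device itself.

Remove the membranes and fix them in 4% paraformaldehyde for 30 minutes. Pass them through 10% and 20% sucrose for 30 minutes each, followed by 30% overnight at 4 °C. Embed, cut 10 µm frozen cross-sections, label bestrophin-1 and nuclei, and image at about 63×.

Let B be summed basolateral fluorescence divided by its signal area, and let A be the apical equivalent. Correct polarity gives B/A greater than one. Specify the treatment with the highest mean B/A across donors. Where donor variation covers the differences, choose on resistance, morphology and how reliably cultures establish. VEGF may support this choice but should not overturn it, even after a longer collection.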